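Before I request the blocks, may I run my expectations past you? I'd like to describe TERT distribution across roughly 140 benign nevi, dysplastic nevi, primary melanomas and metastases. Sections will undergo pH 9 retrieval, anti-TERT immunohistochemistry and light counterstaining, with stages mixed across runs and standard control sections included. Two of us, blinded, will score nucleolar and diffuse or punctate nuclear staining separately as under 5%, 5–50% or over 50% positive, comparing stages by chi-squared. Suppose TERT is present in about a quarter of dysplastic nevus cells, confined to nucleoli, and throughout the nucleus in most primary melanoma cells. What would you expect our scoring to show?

Let me map that onto your bins. A quarter of cells sits comfortably within 5–50%. A thin section will miss some nucleoli, but even losing half would leave roughly 12% positive, which is the same category. Could melanin be mistaken for brown chromogen? It is mainly cytoplasmic and you are scoring nuclei, so outside the occasional heavily pigmented lesion it should make little difference. The light counterstain should leave nucleolar dots visible, and mixing stages across runs keeps batch variation from imitating progression.

In melanoma, staining throughout the nucleus will count as diffuse. Nucleoli will not stand out against it, so the separate nucleolar score will probably be low if you require distinct accentuation. Your assumptions make no prediction for benign nevi or metastases.

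I would expect dysplastic nevi to score mostly 5–50% for nucleolar staining and under 5% for diffuse or punctate staining, and primary melanomas to score mostly over 50% for diffuse or punctate staining. With a few dozen cases per stage, chi-squared should readily detect that shift.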